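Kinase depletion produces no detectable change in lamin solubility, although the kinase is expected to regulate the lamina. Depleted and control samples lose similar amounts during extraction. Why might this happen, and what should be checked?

Most likely, either enough kinase remains to do the job or the assay averages away a change in a few nuclei. Check these in order:

- Depletion may be incomplete. Measure the protein and a known substrate's phosphorylation, since mRNA can mislead. If activity persists, extend the depletion or use a degron or inhibitor.
- The kinase may act only briefly, such as at mitotic or meiotic entry. Compare stage-matched nuclei by imaging, especially as depletion can change the mix of stages.
- Extraction may be too harsh or too mild. Try 0.1 to 0.5% Triton for one to ten minutes, aiming for about 50% loss in controls at the relevant stage. Include phosphatase inhibitors and fix only afterwards.
- Another kinase may compensate. Combine depletion with partial inhibition of the next best candidate.

The quickest way to separate these is a Phos-tag or phosphospecific blot of lamin from staged samples, with a phosphatase-treated lane. Unchanged phosphorylation points to residual activity, redundancy or the wrong kinase. Reduced phosphorylation points to an insensitive assay or sites that do not govern solubility.

Also compare the rim to interior lamin ratio in single confocal planes of staged, unextracted nuclei. At meiotic entry in worms, residual phosphorylation may allow extraction without supporting lamin's normal shift inward. Other systems may differ, so check that your controls show a shift.

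If depletion is strong and the assay detects a positive control, such as mitotic versus interphase cells, accept the solubility result and try FRAP or time lamina disassembly live. The kinase could alter lamin dynamics without changing how much is ultimately extracted.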